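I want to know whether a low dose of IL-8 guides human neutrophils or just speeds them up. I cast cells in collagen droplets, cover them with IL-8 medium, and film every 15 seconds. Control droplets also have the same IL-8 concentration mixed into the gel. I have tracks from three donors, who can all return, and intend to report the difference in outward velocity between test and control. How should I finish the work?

Your control matches the IL-8 added, which need not match the IL-8 left free. Collagen may adsorb some, leaving a weak outward gradient, so subtraction could remove real chemotaxis. This matters most for weak responses: a drift of 0.5 µm/min would erase half of a 1 µm/min response.

1. For each donor, put IL-8 in the medium only, neither compartment, both, and the gel only. Keep one frame interval and analysis window.
2. Calculate outward velocity, v, as the mean change in distance from the droplet center per minute.
3. Confirm that v without IL-8 is near zero. Estimate chemotaxis as v(medium only) − v(neither), with a confidence interval across donors.
4. Check that gel-only droplets give negative v, though not necessarily of equal size.
5. Use your existing control for chemokinesis, calculated as speed(both) − speed(neither).

Report v(both) separately. If it is positive, your planned difference is conservative, and a null result cannot exclude guidance. Evidence for this drift is limited and adsorption is untested, so measure it yourself. If there is none, subtraction is reasonable.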